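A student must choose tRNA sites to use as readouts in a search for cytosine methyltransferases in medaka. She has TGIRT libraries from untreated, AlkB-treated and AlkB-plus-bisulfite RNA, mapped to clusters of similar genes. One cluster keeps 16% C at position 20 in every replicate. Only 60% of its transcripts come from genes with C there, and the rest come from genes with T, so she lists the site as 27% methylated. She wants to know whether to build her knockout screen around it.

Such data arise when reads from several genes are counted together, so a retained C may come from any member.

**1. What could produce this signal without methylation?**

A modified U20, probably acp3U, survives AlkB and is often read as C after TGIRT. Retention is approximately f·m + (1−f)·e, where f is the C-encoding share, m is its conversion-resistant fraction, and e is the rate at which U-encoding transcripts read as C.

**2. Is 27% justified?**

No, because dividing by f assumes that e is negligible. If e were 0.4, uridines would supply 0.4 × 0.4 = 16%, the entire signal. Her correction would enlarge an artefact that replicates faithfully repeat.

**3. What should decide whether she screens this site?**

She should assign reads to members using differences outside position 20, then measure f and e in the AlkB-only library. The site qualifies only if retention persists in C-encoding members or clearly exceeds (1−f)·e. Otherwise she should drop it, since she could be hunting for an enzyme to explain methylation that does not exist.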